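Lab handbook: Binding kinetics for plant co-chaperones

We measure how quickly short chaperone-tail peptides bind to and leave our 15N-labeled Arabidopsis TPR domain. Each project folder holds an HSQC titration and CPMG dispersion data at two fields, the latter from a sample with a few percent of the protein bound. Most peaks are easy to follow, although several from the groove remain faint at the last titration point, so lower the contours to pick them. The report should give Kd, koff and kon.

Groove peaks that remain faint near saturation suggest that the complex exchanges among bound conformations. This can raise the bound R2 far beyond what a peptide's mass would explain. The default two-state fit gives both states the same R2 and compensates by lowering the bound population, pB. Kd can then come out about tenfold too high, even with good curves and correct shift differences.

1. Inspect the final titration spectra, allowing for residual free-bound broadening, because incomplete saturation also weakens peaks. Recovery on warming supports an exchange origin.

2. Determine Kd from fast-exchanging peaks or full lineshape analysis. Match the dispersion buffer and temperature, since this value will set the population.

3. Calculate pB = [S − √(S² − 4PL)]/(2P), where P and L are the total site and peptide concentrations in the dispersion sample and S = P + L + Kd. Hold it fixed. This step matters most, because it stops the fit from trading population against relaxation.

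4. Fit both fields with the Bloch-McConnell equations. Float separate free and bound R2 values per residue and field, so that the extra relaxation has somewhere to go. Also float one shared kex and one |Δω| in ppm per residue.

5. Calculate koff = (1 − pB)kex and kon = koff/Kd. Refit across the uncertainties in Kd and concentrations, because the bound R2 can absorb those errors too.

6. Run the default fit and compare its Kd, (1 − pB)(L/pB − P), with the titration value. The constrained model should fit at least as well, match the titration shifts and put large bound R2 values at the faint peaks. Expect only slightly better χ². Its agreement with the titration Kd is imposed and proves nothing.

7. Report koff from both models, since theory suggests that the default kex absorbs the R2 difference.

Evidence for the size of this error is narrow, so use step 6 to judge each new complex.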